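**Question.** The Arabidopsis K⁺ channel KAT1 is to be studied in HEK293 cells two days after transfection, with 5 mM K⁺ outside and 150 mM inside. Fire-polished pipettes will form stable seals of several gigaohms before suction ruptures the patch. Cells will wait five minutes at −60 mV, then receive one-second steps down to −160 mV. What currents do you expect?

**Model answer.** The plan includes a prolonged wait under a standard condition. Such waits can do cumulative harm when carried over to preparations for which they were never established. Arabidopsis leaf protoplasts that enter whole-cell mode without a gigaseal, for example, often show an unexplained rise in inward current at negative holds and are lost, so they are kept at 0 mV.

That warning concerns a particular cell entered in a particular way. Here only the channel comes from the plant, and a mammalian cell is tightly sealed before rupture. These are the textbook conditions for a negative hold.

Expect a small, steady baseline, followed by slowly activating inward K⁺ currents during the strongly negative steps. Hold at −60 mV during the wait and between sweeps, and record as planned.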